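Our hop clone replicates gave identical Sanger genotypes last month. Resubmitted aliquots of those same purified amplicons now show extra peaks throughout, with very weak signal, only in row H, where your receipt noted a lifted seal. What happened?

The lifted seal most likely let row H evaporate or leak, leaving too little usable template for good reactions. With very weak signal, background noise gets called as extra peaks. These same amplicons read cleanly before, so there is no reason to suspect your hop clones.

1. Sample loss or drying is the best fit. The raw traces would show low intensity and irregular noise throughout, and the wells may be visibly low or dry. Fresh aliquots should fix it.
2. Liquid may also have crossed between wells under the loose seal. A different amplicon would give a second readable sequence, whereas the same locus from another genotype would give double peaks only at variant sites or after an indel. Because of that risk, don't rehydrate and reuse those wells.

Disregard the row H calls and send us fresh aliquots from the original tubes, in capped strips or a plate sealed firmly along every edge. Include one sample that worked in another row as a control, and quote the receipt note when requesting the repeat. The other rows' results can stand.

If the repeats are still weak while the control reads well, check those stocks on a gel and by Qubit, and reamplify any that are dilute or degraded.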